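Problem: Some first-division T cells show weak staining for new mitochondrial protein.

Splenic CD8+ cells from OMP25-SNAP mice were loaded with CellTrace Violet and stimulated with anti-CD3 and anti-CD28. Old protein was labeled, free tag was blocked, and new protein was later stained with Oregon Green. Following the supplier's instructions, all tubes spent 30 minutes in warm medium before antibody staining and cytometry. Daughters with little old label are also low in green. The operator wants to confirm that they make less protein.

Repeat the stain without the warm incubation, and acquire as soon as the cells are washed. Nearly all activated CD8+ cells label at first, but mitophagy then sends the labeled protein to lysosomes. Signal drops within about an hour, and a separate dim population is evident by about two. Daughters poor in old label fade fastest, so even perfectly matched timing understates their synthesis more than that of other cells.

1. After the usual old label, block and synthesis period, apply 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Include tag-negative and freshly blocked tubes.
2. Wash two or three times in cold buffer, with five-minute spins at 4°C.
3. Put one portion on ice and run it at once, keeping essential antibody staining short and cold. Use this reading to compare synthesis, remembering that earlier turnover still affects it.
4. Confirm that the signal clearly exceeds both controls. If it does not, add washes or lower the dye concentration. As a last resort, use the briefest effective warm rest and verify similar retention across subsets.
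5. Directly after labeling, give the other portions 20 nM bafilomycin A or vehicle. Incubate at 37°C and read at 30, 60 and 120 minutes. Include two hours with 1 µM CCCP to show that loss is detectable.
6. Gate on division and old label. Subtract the time-matched tag-negative median from each gate's median to obtain S(t), then calculate retention as S(t)/S(0).

If the weak population develops only during incubation and shrinks with bafilomycin, attribute it to clearance. Do not expect complete rescue. A deficit already present in the immediate reading is consistent with lower synthesis.

This behavior is known from one reporter in recently activated mouse CD8+ cells, and fading may reflect acid quenching as well as degradation. The chilling and background corrections have not been optimized, so inspect the controls in every run.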